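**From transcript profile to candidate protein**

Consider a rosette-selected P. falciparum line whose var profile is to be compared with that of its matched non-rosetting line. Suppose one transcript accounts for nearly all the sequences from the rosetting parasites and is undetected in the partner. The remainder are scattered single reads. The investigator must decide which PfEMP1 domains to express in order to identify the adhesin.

Choosing the exclusive transcript can mislead when several are abundant and enriched. In one cultured line, the exclusive variant stains nearly all mature infected cells although another mediates rosetting. Here, however, one transcript dominates and has no abundant rival, so the usual choice is sound.

Express its NTS-DBLα and confirm binding to uninfected erythrocytes against binding and non-binding controls. Test IgG against it for rosette disruption alongside irrelevant and non-immune IgG, relying on binding if it does not block. Take this single candidate forward for routine confirmation.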